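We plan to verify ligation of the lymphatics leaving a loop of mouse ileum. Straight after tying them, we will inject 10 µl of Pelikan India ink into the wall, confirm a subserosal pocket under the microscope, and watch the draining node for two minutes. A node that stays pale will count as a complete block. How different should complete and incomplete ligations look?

Best answer: Losing the dose into the lumen is what most people would fear, but seeing the pocket rules that out.

Notice, though, that you define success as something failing to arrive. Such a test means something only if the substance would arrive with the way open. Otherwise everything passes.

Your ink won't visibly arrive. In the mouse intestinal subserosa, Pelikan India ink remains as a local deposit over this sort of interval, even with intact lymphatics. Expect pale nodes after complete ligation, incomplete ligation and no ligation at all. You would be certifying leaky ties.

Replace it with black Chinese calligraphy ink, for example AMI, which stays local yet reaches the node within seconds. Both are carbon inks, and why they differ is unproven. Graphite fails as India ink does, while 2% Evans or Chicago blue spreads along the gut and might get around a sound tie.

Keep your 10 µl dose, use the ink neat, and begin with sham-operated mice. A lymphatic and the most distal of the four small-intestinal nodes should darken within a minute. Only once they do should you count a pale node as a block.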